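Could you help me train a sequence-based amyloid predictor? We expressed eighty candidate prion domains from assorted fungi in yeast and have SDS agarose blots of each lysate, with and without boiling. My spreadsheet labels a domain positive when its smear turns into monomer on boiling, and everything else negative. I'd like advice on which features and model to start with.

Relabel the blots first, because your rule could teach the model that the most resistant amyloids are negatives. Such polymers can partly withstand boiling, and some migrate only afterward.

Inspect both lanes for every domain and assign a positive label if either contains a polymer smear, regardless of collapse. Include cases whose unheated lane is empty. Leave pairs with no migrating protein unlabeled. How many labels will change is unknown, as these patterns are thinly documented, so check reassigned domains with thioflavin T in cells. Then begin with logistic regression on amino acid composition.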